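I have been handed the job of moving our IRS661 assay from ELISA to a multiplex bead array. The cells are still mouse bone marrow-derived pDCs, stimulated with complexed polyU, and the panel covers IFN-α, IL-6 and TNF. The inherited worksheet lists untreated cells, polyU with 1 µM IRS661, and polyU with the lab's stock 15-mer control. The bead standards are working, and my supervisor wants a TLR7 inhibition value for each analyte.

Normally I would divide by the control-oligo wells, but that assumes the oligo is inert for every analyte. The conventional IRS661 control can elicit IL-6 and IFN-α alone and add to polyU-induced IL-6, even when polyU-induced IFN-α looks untouched. Beads will report that extra cytokine just as an ELISA would, and I would mistake it for stronger inhibition.

I need a composition-matched, fully phosphorothioated 20-mer scramble at the same 1 µM, without the 5′ inhibitory motif, new CpGs or guanine runs. I will cross vehicle, scramble and antagonist with medium, transfection reagent and complexed polyU, then run the whole panel on everything. The evidence here is thin, and I cannot assume that TNF follows either of the other cytokines.

For each analyte, I want baseline values without agonist and a scramble-to-vehicle ratio tightly around one with it, across separate cultures. If the scramble stimulates, I will swap it, and if it inhibits, I will titrate down. Only then will I calculate 1 − (antagonist/reference), subtracting unstimulated vehicle first and checking that vehicle and scramble references agree.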